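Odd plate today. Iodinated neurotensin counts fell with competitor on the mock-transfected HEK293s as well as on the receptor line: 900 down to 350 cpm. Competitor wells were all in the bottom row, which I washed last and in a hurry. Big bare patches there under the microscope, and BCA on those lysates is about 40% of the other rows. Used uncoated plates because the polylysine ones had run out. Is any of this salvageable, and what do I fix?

The competition data aren't salvageable, because you almost certainly washed the cells off. Mock counts fell to 39% and protein to about 40%, so cell loss explains the whole drop. Intact rows still give a rough comparison of total binding between lines, but don't report protein-corrected affinities.

For the repeat:

1. Coat plates with 0.1 mg/mL poly-D-lysine for an hour, rinse, dry and seed a day or two ahead.
2. Scatter total and competitor wells across rows.
3. Add cold wash buffer gently down the wall, with equal timing throughout.
4. Inspect wells before lysis and repeat the BCA.

If cells still lift, bind in suspension and wash by centrifugation. Only suspect endogenous receptor if mock displacement persists with intact monolayers.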